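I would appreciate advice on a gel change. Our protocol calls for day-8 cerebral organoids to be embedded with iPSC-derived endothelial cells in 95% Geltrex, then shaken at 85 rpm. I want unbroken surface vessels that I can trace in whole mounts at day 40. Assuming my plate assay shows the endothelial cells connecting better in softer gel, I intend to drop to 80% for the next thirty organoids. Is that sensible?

Yes, the plate points in the right direction for this change. On organoids, 95% Geltrex gives wide, sparse, discontinuous vessels, which are poorly suited to tracing.

I would object if you were using the plate to rule out 80% and go softer still. Endothelial cells alone barely connect at that concentration, although organoids embedded with them develop surface networks. And while 60% generally gives more branching, its droplets break easily during collection and shaking. You are approaching from above and stopping at 80%, which is workable on a shaker. The method also gives networks with iPSC-derived endothelial cells.

For each organoid, stir 50,000 cells in 5 µL of cold suspension into 20 µL of cold Geltrex. Embed, then give the droplets 30 minutes at 37°C. Use one volume of endothelial medium per seven of organoid medium, supplemented with 50 ng/mL VEGF. Start your usual shaking on day 11, and stain the whole mounts for CD31 on day 40 to assess continuity. Go ahead with all thirty at 80%.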